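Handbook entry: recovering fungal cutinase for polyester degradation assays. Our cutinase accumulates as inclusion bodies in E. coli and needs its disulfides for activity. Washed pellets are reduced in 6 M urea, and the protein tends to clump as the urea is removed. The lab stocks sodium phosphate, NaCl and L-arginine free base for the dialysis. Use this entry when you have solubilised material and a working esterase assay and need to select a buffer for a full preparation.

Do not automatically adjust the finished buffer to pH 8. Arginine base raises it by two units or more, and reversing that rise can bring aggregation back.

1. Check that the variant tolerates alkali and has an isoelectric point well away from 10. Otherwise, choose another route, since high pH could damage or precipitate it.
2. Bring 20 mM phosphate with 50 mM NaCl to pH 8.0, and only then dissolve 8.71 g/L arginine base. **Measure the pH cold and leave it there.** Expect about 10–10.5, which plausibly increases repulsion between chains and speeds disulfide exchange.
3. Make pH 9 and pH 8 portions with HCl. These comparisons are essential because the benefit rests on qualitative evidence from a single protein, and many fold well at pH 8. If material permits, include arginine-free carbonate at the untitrated pH to test alkalinity alone.
4. Slowly double the stirred sample's volume three times on ice, using buffer with 2 M, 1 M and 1 M urea, to avoid an abrupt drop in denaturant. Make the urea fresh to limit carbamylation. Add a final half volume of urea-free buffer with 0.2 M arginine, keeping protein at or below 0.5 mg/mL.
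5. Dialyse small bags cold for about 16 hours, then for 6–12 hours in new buffer. Separate baths preserve the pH differences. Avoid longer runs, because alkali promotes deamidation and disulfide damage.
6. Record turbidity at 340 nm, soluble protein after spinning, and esterase activity at a shared assay pH. Look for linked oligomers on a non-reducing gel. Select by total activity, since solubility does not prove correct folding.
7. Evaluate glutathione separately if wanted, as good early recovery can give way to precipitation.
8. Try the storage buffer on a folded aliquot first, so that a poor exchange costs little.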